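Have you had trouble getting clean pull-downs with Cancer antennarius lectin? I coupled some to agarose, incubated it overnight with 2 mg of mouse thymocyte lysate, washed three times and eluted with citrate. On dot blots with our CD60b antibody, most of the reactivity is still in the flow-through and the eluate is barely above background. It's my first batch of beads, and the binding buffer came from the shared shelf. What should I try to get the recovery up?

My first suspect is the shared buffer. Cancer antennarius lectin needs calcium, which is why citrate elutes it, and a buffer lacking calcium or containing a chelator would leave your antigen in the flow-through. I'd work in this order:

1. Make fresh 50 mM Tris, 150 mM NaCl and 10 to 20 mM calcium chloride (up to 50 mM if binding is weak), adjusted to pH 7.2 in the cold, for equilibration, binding and washing. Avoid phosphate, which precipitates calcium. Check your lysis buffer and inhibitor cocktail for EDTA or EGTA too.

2. Test the beads with bovine submaxillary mucin, which is rich in O-acetylated sialic acids. Compare its depletion in the old and new buffers, using alkali-treated mucin as a negative control. Binding only in the new buffer confirms the diagnosis, while failure in both points to the beads.

3. If the beads fail, check that the lectin disappeared from the coupling supernatant and that the stock still agglutinates mouse or rabbit erythrocytes with calcium present. Recouple at about 1 to 2 mg per mL of resin, keeping Tris and glycine out until quenching.

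4. If mucin binds but your antigen doesn't, you may be overloading. Try 100, 250 and 500 µg of lysate per 50 µL of packed beads for two to four hours at 4°C.

5. If the flow-through signal drops but the eluate stays weak, rinse briefly without calcium, then elute three times with 20 mM EDTA near neutral pH. Concentrate the pool and blot equivalent proportions of every fraction, since dilution can hide reasonable recovery.

Keep your existing flow-through, because you can dialyze it into the new buffer and reapply it, provided it has stayed cold and neutral.

Bear in mind that even working beads may leave much of the signal behind. CD60b antibodies can bind many proteins that this lectin doesn't retain, at least in human pre-B leukemia cells. To check in thymocytes, run the input, flow-through and concentrated eluate on a Western blot and look for a few enriched bands, which a dot blot can't resolve. Treat a duplicate strip with 9-O-acetylesterase to see which bands depend on O-acetylation. The antibody also sees the ganglioside 9-O-acetyl-GD3, which may be poorly captured from detergent micelles. For that, extract the flow-through with chloroform/methanol and check it by thin-layer chromatography with antibody overlay.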